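Fluorescence energy transfer is used to detect association between two of the three proteins that drive neurotransmitter release. Cutting the third stops release, yet nerve terminals still give a signal, probably because the other two remain paired. A readout that needs only part of a process can thus overstate the whole.

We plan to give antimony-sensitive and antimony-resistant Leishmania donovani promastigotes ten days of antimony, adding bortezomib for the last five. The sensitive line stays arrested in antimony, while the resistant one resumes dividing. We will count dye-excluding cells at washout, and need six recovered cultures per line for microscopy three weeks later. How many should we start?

Dye exclusion corresponds to the paired proteins, and regrowth to release. Budgeting from the stain risks too few recovered flasks.

Arrested promastigotes can remain dye-excluding and GFP-positive yet mostly fail to regrow, while a resistant line with hardly any visible survivors recovers. The cause is unknown, and the size of the gap must be measured.

Pilot each line on this schedule, with antimony-only controls, and use the fraction regrown in a binomial calculation. Until then, assume roughly 25% for the sensitive line and 90% for the resistant one, although both figures rest on thin evidence. For 95% confidence of six recoveries, start 40 sensitive cultures and eight resistant ones.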